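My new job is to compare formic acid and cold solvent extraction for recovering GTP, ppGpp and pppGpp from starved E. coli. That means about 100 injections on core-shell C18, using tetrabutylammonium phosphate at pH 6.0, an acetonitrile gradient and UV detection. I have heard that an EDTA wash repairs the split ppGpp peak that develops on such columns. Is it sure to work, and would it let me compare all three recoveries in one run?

Yes, it restores the peak. On the core-shell type known to have this problem, ppGpp splits after 30–50 runs, and routine washing with 50 mM EDTA at pH 8.0 brings its shape back. Replacement would waste a column reportedly good for around 250 runs. If our packing differs, I must confirm the benefit with a standard. Bound metal is the probable culprit, although the wash might be removing other deposits.

I will check the column's pH limit and bracket each wash with mostly water to prevent precipitation. Nobody has settled the best frequency, so I will begin with every 20–25 injections.

But no, one run will not do. Even after washing, induced ppGpp is poorly resolved and pppGpp goes unseen, so I could mistake an integration error for better recovery. Those two need strong anion exchange, with isocratic 0.36 M NH4H2PO4, pH 3.4, containing 2.5% acetonitrile, at 1.5 mL/min and 26 °C, read at 252 nm.

I will divide each extract, ranking GTP recovery on washed C18 and alarmone recovery by anion exchange.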